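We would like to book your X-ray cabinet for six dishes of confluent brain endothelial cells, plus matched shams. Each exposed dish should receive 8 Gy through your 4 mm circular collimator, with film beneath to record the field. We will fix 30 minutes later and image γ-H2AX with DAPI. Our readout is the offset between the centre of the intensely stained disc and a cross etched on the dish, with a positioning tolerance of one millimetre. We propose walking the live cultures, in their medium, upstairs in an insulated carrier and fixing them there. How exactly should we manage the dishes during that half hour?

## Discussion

The measurement depends on whether anything can move the stained disc relative to the cross between exposure and fixation. A dose of 8 Gy produces a few hundred double-strand breaks per nucleus, and H2AX is phosphorylated on the surrounding chromatin within minutes. The mark therefore stays inside cells attached to the same dish that carries the cross. Migration in a confluent monolayer over half an hour amounts to tens of micrometres at most, and gentle carrying should not detach healthy endothelium.

The medium does move, and it could carry signals from irradiated cells to their unexposed neighbours. However, a 4 mm field covers only about one percent of even a 35 mm dish, so mixing would greatly dilute anything released. Any bystander foci should be sparse beside the response to 8 Gy. They might matter when measuring faint staining outside the field, but they are very unlikely to shift the centre of the intense disc by a millimetre.

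Cooling could slow phosphorylation, and loss of carbon dioxide could raise the pH. Both should be modest during a short walk in a closed, insulated carrier, and neither should favour one side of so small a field. Repair will not erase the pattern either, because the signal is near its peak at thirty minutes. The shams will reveal any background caused by handling.

The proposed transfer can go ahead with high confidence. Leave the cells in their medium with the lids on, carry them level in the carrier prewarmed to about 37 °C, and let the shams travel with them. Upstairs, hold them in the carrier or an incubator and fix each dish thirty minutes after its own exposure.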